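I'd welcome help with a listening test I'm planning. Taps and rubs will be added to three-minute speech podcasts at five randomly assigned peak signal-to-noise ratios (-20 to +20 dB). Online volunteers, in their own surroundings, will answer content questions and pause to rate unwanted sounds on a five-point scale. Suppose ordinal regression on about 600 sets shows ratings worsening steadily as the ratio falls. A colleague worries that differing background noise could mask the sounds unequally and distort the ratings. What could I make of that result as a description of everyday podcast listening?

Random assignment spreads quiet and noisy surroundings across all five ratios, so background noise cannot systematically favour one level. Masking may hide the faintest taps for some listeners, adding scatter or flattening that end of the curve, but it would have to track the assigned ratio to create a spurious trend. It is also part of the everyday listening you want to describe.

You could therefore conclude that taps and rubs become steadily more objectionable as they grow louder relative to speech, averaged over the settings your volunteers listen in. Report the predicted probability of each rating at each ratio, with confidence intervals, and include a listener random effect if people contribute several sets.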